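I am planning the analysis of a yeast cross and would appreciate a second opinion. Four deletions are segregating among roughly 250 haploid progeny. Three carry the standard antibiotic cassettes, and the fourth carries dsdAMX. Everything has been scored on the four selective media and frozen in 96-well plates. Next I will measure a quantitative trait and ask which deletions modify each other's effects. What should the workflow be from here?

The most valuable addition is a PCR genotype at the dsdAMX locus for every segregant. D-serine plates can give many more wrong calls than antibiotic plates. Noncarriers might show background growth and carriers might grow poorly, so both kinds of call need checking.

With balanced alleles and random, symmetric errors at rate e, that locus's effect and interactions fall to about 1 − 2e of their true size. A 15% error rate would cost about 30%. Errors linked to fitness can also create interactions. Good parental controls cannot vouch for new progeny backgrounds, and an even segregation ratio can conceal mistakes in both directions.

I would work in this order.

1. Keep your antibiotic scores, and label the D-serine column provisional.
2. Run colony PCR on all the frozen stocks you will phenotype. Use three primers: one flanking the locus, one within the cassette and one within the native gene, giving a distinct product size for each allele. Include both parents and a no-template reaction.
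3. Rerun anything without a band. Restreak anything with both bands and check its ploidy.
4. Check the antibiotic loci by PCR in about 30 strains drawn across the genotype classes. A confirmed error means typing everyone at that locus. Finding none only puts the rate below roughly 10% at 95% confidence.
5. If you collect expression or sequence data, verify that deleted genes show only background signal.
6. Cross-tabulate plate and molecular results, looking for patterns by direction, plate and background. Retest conflicts from single colonies.
7. Store plate, molecular and final genotypes separately. Leave unresolved calls blank, recheck segregation, and model the final column.

The evidence for this problem is narrow, so let step 6 establish your own rate. Agreement across your genotypes on your medium would justify plates alone next time. Sequencing all progeny would make the PCR unnecessary.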